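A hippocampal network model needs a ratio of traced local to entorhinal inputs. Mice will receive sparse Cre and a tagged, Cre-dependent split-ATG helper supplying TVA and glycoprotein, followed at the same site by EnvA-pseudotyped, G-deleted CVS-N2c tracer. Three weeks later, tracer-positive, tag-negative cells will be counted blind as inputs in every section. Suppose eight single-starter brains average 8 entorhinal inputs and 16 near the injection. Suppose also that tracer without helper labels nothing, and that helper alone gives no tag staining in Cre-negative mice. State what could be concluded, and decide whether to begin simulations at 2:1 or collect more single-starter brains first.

Sixteen local cells against eight entorhinal cells gives 2:1 only if a labelled cell means the same thing in both places. Entorhinal cells lie far from the injection and most plausibly received tracer across a synapse. Local cells were exposed to both helper and tracer, so they could also have been infected directly. Blind counting of every section removes observer and sampling bias, but cannot distinguish those routes.

The absence of labelling without helper argues well against contaminating tracer that enters independently of TVA. The absence of tag in Cre-negative mice shows that any leak is below the staining threshold. However, the amount of TVA needed to admit an EnvA virus can be far below the amount needed for a visible tag, and the tracer then amplifies its own signal. Such a cell would be tracer-positive and tag-negative, exactly the definition of an input. The split-ATG design should reduce leak considerably, but neither control tests whether it eliminates functional receptor, because neither puts helper and tracer together without Cre.

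Leaky glycoprotein is less worrying, since spread requires much more expression than entry does. The likely error is therefore one-sided, inflating the local count. With only one starter per brain, even slight background matters: eight directly infected cells would turn 2:1 into 1:1. More single-starter brains would merely tighten the estimate around that bias. Local and distant synapses may also transmit tracer with different efficiency, but that is tolerable for a model that explicitly asks for traced inputs. For now, the data support about eight traced entorhinal inputs per starter and a traced ratio of at most roughly 2:1.

Before fixing the ratio or collecting more starters, give several Cre-negative mice both helper and tracer, with the same batches, doses, timing and counting. If they show essentially no labelled cells, begin simulations at 2:1. If they show a small, consistent local background, subtract it and simulate across the resulting uncertainty. If it approaches sixteen cells or varies widely, lower the helper dose and retrace.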